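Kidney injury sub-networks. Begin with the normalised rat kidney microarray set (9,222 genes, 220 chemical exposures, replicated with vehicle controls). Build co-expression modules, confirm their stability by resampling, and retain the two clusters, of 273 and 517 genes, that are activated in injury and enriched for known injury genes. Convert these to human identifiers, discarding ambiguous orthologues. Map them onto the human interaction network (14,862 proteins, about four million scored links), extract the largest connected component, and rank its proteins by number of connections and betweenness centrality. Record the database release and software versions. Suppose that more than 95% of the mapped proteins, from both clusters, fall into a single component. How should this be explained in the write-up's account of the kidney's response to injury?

Report the single component as an expected consequence of network density, without treating it as evidence of a coordinated injury response. Four million links among 14,862 proteins connect roughly 3.6% of all possible pairs. If about 700 proteins map, each would have roughly 25 partners within the set by chance, so random genes would also join almost entirely into one component. Degree and betweenness rankings may likewise favour generally well-connected proteins. Retain only high-confidence links, then compare link counts and centralities against random, degree-matched sets drawn from the array's mapped genes. The connection to injury rests on the clusters' activation and their enrichment for known injury genes.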